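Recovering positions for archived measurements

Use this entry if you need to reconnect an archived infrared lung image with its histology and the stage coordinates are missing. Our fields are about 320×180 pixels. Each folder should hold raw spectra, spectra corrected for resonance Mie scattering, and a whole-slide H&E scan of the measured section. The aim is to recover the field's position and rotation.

1. Resize the scan to the infrared pixel size so that structures are comparable.

2. Label background 0 in both images, using glass color and a threshold on integrated absorbance. Use the raw spectra, because Mie correction makes background look strongly absorbing.

3. Cluster tissue by k-means++, starting with eight spectral and ten stain clusters, to obtain labels for scoring.

4. Score placements by restricted mutual information, which softly penalizes tissue–background pairings. Plain mutual information (MI) tends to peak in large empty areas even with a background class. Compute MI + m·log(1−α) + b·log(1 + αm/b), with α = 0.25 and background included in MI. The pixel fractions m and b are background in exactly one image and in both. Use one logarithm base, and omit the last term if b = 0.

5. Search a coarse grid, repeatedly halving the spacing around high scores, because exhaustive search with rotation is slow. Take initial spacings from the field's self-registration peak widths.

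6. Expect roughly four in five fields to be placed correctly, so view each overlay before saving its coordinates.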